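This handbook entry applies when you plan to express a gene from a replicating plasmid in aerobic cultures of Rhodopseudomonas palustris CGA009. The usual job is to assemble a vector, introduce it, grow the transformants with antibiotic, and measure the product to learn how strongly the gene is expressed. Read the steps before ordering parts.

1. Build with a gentamicin marker and select with 300 µg/mL gentamicin sulfate. Kanamycin at that dose lets cultures grow with less than one pBBR1-lacZ or RSF1010-mRFP plasmid per chromosome. Gentamicin gives both several to tens of copies and severalfold more signal.
2. Do not choose by analogy or speed. Kanamycin maintains pBBR1-mRFP well despite those failures. Ampicillin arrests wild type sooner than either drug, yet leaves more pBBR1-mRFP cells dark.
3. For any other construct, or if you keep kanamycin, grow three independent transformants under your actual conditions and duration. Gentamicin's advantage is established only for the two plasmids in step 1.
4. Measure marker copies per chromosomal dxs by qPCR on total DNA. Wild type controls for background, and same-marker pBBR1-mRFP provides a maintained reference.
5. Treat any ratio below one as poor maintenance, whatever the reason. Move to gentamicin and retest, or try integration into the native plasmid pRPA.
6. Recheck revived stocks, and proceed when every clone shows several copies and consistent signal.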